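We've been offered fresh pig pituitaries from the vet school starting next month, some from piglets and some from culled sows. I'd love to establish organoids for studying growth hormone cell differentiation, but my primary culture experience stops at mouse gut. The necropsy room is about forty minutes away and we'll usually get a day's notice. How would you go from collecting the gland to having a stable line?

I'd adapt mouse pituitary conditions, starting with piglets. Collect glands promptly and transport them in ice-cold medium with antibiotics. Forty minutes is fine.

Mince the anterior lobe, digest in 1 to 2 mg/ml collagenase with DNase for 30 to 60 minutes at 37°C, strain, and seed 10,000 to 30,000 cells per Matrigel dome. Supplement your gut medium with FGF2, FGF8, FGF10, IGF1, SHH, nicotinamide, A83-01, SB202190 and cholera toxin, adding Y-27632 initially. This rich mix can suppress neonatal mouse organoids. Piglets may differ, so compare it with a reduced medium keeping just the supplemented base, RSPO1, EGF, SB202190, cholera toxin and initial Y-27632. Freeze spare cells for another attempt.

Passage as fragments every 10 to 14 days, bank early, and check SOX2, PITX1 and mycoplasma. Aim for five passages and recovery from thawing, though expansion may stall sooner.

Expect few growth hormone cells, so test differentiation early by withdrawing growth factors and adding dexamethasone, measuring POU1F1 and GH against saved fresh tissue.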